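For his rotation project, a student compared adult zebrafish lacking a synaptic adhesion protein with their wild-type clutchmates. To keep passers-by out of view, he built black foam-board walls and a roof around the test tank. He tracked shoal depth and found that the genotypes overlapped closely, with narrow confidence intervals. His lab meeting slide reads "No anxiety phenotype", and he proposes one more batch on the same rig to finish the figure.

Take down the foam board and run the next batch with the tank uncovered in the centre of the room. Walls and a roof offer shelter, which can make even a severely bottom-dwelling mutant swim normally. Narrow intervals cannot exclude this. Nor can trying wild types with and without the walls, since they may be unaffected.

Retain the tank and water level, and match brightness where possible. Interleave enclosed sessions so that batch is not confused with setting. For both genotypes, film fresh shoals of ten for ten minutes after five minutes of settling. Score every third of the water column, because some mutants gather at the surface only when enclosed.

From shoal means, compute the mutant-minus-control difference for each arrangement, and test the exposed difference minus the enclosed one. The slide can report a negative once both exclude a meaningful effect. Until then, it should read "No depth difference detected when enclosed". Masking is documented for very few genes, so his mutant may yet prove normal.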